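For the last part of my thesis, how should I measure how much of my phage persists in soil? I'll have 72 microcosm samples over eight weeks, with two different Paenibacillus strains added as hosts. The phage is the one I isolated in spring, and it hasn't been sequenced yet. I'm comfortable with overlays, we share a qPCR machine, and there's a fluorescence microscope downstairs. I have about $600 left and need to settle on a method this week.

Use plaque assays. They measure infectious phage, which is what persistence usually means, and you can do all 72 samples within budget. qPCR would need sequence for primers and also counts DNA from inactive particles, while microscopy can't distinguish your phage from other soil viruses.

At each time point, shake 1 g of soil in 9 mL of SM buffer for 30 to 60 minutes, spin at about 5,000 g for ten minutes and pass the supernatant through a 0.22 µm PES filter. Spot 10 µL of tenfold dilutions in triplicate that day, then use full overlays at the best dilution, aiming for 30 to 300 plaques. Plating 100 µL of undiluted extract gives a detection limit of about 100 PFU per gram, and plating more lowers it. Always titer on the same strain, whichever gives clearer plaques, because plating efficiency may differ between the two. Report PFU per gram of dry soil, and record blank plates as below detection.

This week, spike some of your soil with a known amount of phage and measure recovery after an hour, since sticking to soil is the main source of error. Compare SM with 1% potassium citrate buffer or 3% beef extract, check the titer before and after filtering, and keep the best method throughout. Plate unspiked soil too, in case native phages infect your indicator.

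Take a day-zero sample as your baseline, and sample more often early on, when the titer usually changes fastest. If you can, include microcosms with phage but no added host, so that you can distinguish decay from replication. Should the counts fall to zero, enriching soil overnight with the host will show whether any infectious phage remains.

Filters, plates and media should take roughly $300 to $400. Freeze a gram or two of every sample, ideally at −80 °C, so that you can add qPCR after sequencing if you need to track phage hidden in lysogens or spores.

If the remaining money allows, sequence the stock you add to the soil and check the de novo assembly for a second phage genome. Even a plaque-purified stock can hold two phages, which might grow on different strains and persist differently. You needn't wait for the result, but if you skip the check, note in your thesis that purity wasn't independently confirmed.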